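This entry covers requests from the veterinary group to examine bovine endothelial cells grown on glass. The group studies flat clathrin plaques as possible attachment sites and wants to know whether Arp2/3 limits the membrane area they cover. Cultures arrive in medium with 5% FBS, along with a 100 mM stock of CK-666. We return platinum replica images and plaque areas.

1. Move attached cultures into DMEM with 0.1% FBS for about 18 hours. Dosing in the supplied medium would understate the effect, because branched actin remains plentiful under CK-666 in 2–10% serum.
2. Add 4 µL of stock per 2 mL of L-15 with 0.1% FBS, giving 200 µM. Incubate for 4 hours at 37°C in air, which suits L-15 buffering.
3. Measure against starved cells given 0.2% DMSO, since starvation alone expands plaques. Keep a 10% FBS group to reveal that shift.
4. Unroof promptly in ice-cold buffer containing 2 µM phalloidin, and fix at once in 2% glutaraldehyde. A warm rinse in growth medium lets branches regrow.
5. Record the share of plaques touching branched actin in every group, because this regimen may perform differently in bovine cells. Trust a negative result only if controls have branches and most treated plaques do not.
6. If cells detach, skip overnight starvation and try 100 µM for 4 hours in 0.1% FBS. If they need serum throughout, retain it and report partial inhibition.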